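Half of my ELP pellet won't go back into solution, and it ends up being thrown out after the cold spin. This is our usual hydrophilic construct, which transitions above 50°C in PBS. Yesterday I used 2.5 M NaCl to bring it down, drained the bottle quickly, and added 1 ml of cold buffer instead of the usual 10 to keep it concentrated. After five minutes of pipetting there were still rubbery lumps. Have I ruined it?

Almost certainly not. The likeliest problem is leftover salt. A quickly drained bottle can easily hold 0.5 ml of 2.5 M NaCl in the pellet and on the walls, which gives over 0.8 M once you add only 1 ml of buffer. That, together with a much higher ELP concentration, lowers the transition temperature sharply. Five minutes is also too short for a dense pellet, so the cold spin is probably removing good protein that hasn't dissolved yet.

If you still have the lumps or the cold spin pellet, this should recover them:

1. Add the usual 10 ml of ice-cold buffer. Cold water works even better if there is no folded fusion partner to protect.
2. Break up the lumps with a spatula, since they stick inside pipette tips, and rock at 4°C for one to two hours, or overnight if needed. Avoid foaming.
3. Once the glassy pieces have gone, spin at about 15,000 g for 10 to 15 minutes in a prechilled rotor.
4. Run the supernatant and remaining pellet on a gel before discarding anything. Some opaque residue is normal, as removing contaminants is the purpose of this spin.

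If the lumps dissolve with dilution and time, you have your explanation. If a strong ELP band stays in the pellet, extract it again with cold water. For a construct containing cysteine, add 5 mM TCEP at neutral pH, because disulfides can crosslink a concentrated pellet. The last resort is 6 M urea followed by cold dialysis, though a fusion partner may then need refolding.

Next time, drain the bottle upside down for a few minutes, spin it briefly and pipette off the last drops. Warming to 37 to 40°C should also let you precipitate with less salt. For a concentrated stock, dissolve in the full volume first, do the cold spin, then use a spin concentrator, or dialyse against water and freeze-dry.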